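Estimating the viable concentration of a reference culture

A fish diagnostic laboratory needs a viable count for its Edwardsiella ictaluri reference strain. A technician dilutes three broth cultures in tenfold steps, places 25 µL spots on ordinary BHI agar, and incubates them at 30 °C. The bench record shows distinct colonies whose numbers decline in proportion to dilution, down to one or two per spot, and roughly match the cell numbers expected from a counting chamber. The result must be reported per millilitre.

Spot counts arise when dilution separates cells far enough for each viable cell or clump to produce its own colony. They are trustworthy only if cells can grow without close neighbours.

With E. ictaluri on plain BHI, this sometimes fails. Crowded spots grow as patches, and the next dilution is abruptly blank. Peroxide is the suspected cause, and agar containing 100 U/mL catalase corrects the pattern, although the evidence is limited to one strain. In the present record, solitary colonies appear in the expected proportions and agree with the chamber estimate. Isolated cells are evidently growing, and the ordinary plates can be used.

Once colony numbers are stable, select a dilution at which every colony can be resolved. Multiply the mean count per spot by the dilution factor and divide by 0.025 mL. Thus, a mean of 20 at a millionfold dilution would represent 8 × 10⁸ CFU/mL. Calculate each culture separately, then report the mean and variation among the three.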